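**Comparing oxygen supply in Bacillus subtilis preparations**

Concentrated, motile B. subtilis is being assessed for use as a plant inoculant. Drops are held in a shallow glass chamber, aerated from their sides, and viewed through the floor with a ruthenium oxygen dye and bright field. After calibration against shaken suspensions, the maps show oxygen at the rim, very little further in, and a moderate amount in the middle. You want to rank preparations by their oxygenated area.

**Likely cause:** Oxygen cannot cross glass to replenish the middle. Cells that have exhausted it may stop and sink, blocking fluorescence on its way to the objective. The software interprets this darkness as oxygen. Shaken standards lack the deposit, so matching their density is no dependable cure.

**Remedy:** Draw the deposit's boundary from bright field separately at each time point, and verify under high power that the enclosed cells are motionless. Exclude that area from conversion and score it as anoxic by inference. If there is no deposit, keep everything.

Average the remaining background-subtracted signal in bands parallel to the rim, noting any dense edge band. Divide by the aerated standard to get F. With F₀ as the corresponding anoxic ratio, fractional saturation is (F₀/F − 1)/(F₀ − 1), provided quenching is linear. Rank preparations using this motile zone only.

**Verify:** Readings should reach roughly zero beside the deposit. The reasoning comes from E. coli, so check that your strain stops when deprived of oxygen. Settled spores or dead cells do not demonstrate anoxia.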